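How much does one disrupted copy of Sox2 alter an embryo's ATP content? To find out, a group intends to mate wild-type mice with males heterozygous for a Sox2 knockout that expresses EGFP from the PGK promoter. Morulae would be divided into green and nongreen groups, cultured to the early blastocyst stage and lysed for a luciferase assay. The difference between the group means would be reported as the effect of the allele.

An embryo looks green only if it inherits the allele and makes enough EGFP to be seen. Call the transmission probability t and the detectable fraction of carriers d. The green fraction is then td.

Missed carriers make up t(1 − d) of all embryos, and nongreen embryos make up 1 − td. The carrier share among the supposed controls is therefore c = t(1 − d)/(1 − td).

With t = 1/2, seeing only half the carriers would give c = 1/3. If visible and missed carriers have the same mean ATP, the measured difference is (1 − c) times the true one, so a third of the effect would vanish.

Clean controls thus require d close to 1. In this mouse line, paternal PGK-EGFP is weak until the blastocyst stage, so morulae are too young. Sorting becomes workable in early blastocysts, at day 3.75, though d at that point still needs measuring.

Image pilot embryos singly at fixed settings, at day 3.75 and daily through the late blastocyst stage. Score them, then genotype by PCR, and calculate d as green carriers divided by all carriers. If the first scores match genotype, sort at day 3.75. Otherwise, genotype each assayed embryo.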